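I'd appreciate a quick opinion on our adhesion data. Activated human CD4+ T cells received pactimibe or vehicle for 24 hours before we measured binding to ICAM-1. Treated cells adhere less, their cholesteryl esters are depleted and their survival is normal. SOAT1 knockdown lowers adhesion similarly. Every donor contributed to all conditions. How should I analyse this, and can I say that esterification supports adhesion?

Your inhibitor is pactimibe, which spares glucosylceramide synthase in these cells. Misattribution is a concern with avasimibe, which suppresses that enzyme too and so calls for ceramide and hexosylceramide measurements and an eliglustat comparison. Your experiment does not raise that concern, and the knockdown independently points to SOAT.

Go ahead with a standard paired analysis. Average the technical replicates, compare each treatment with its control within donors, and report confidence intervals alongside the ester and viability data. If the reduction is consistent, you can reasonably say that esterification supports adhesion.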